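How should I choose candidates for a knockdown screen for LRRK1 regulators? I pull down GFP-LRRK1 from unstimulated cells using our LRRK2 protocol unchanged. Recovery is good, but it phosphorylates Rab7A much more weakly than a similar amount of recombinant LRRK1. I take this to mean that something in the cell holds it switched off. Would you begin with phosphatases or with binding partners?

Check your lysis detergent before ordering either library. LRRK2 protocols commonly use 1% Triton X-100, from which LRRK1 comes down in normal amounts but with low activity. Your extraction could be creating much of the gap that you hope to explain.

Lyse matched dishes in 1% Triton, 0.3% CHAPS and, if available, 1% digitonin. Use no Triton when washing. Incubate the beads with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate at 30 °C for half an hour, including recombinant and kinase-inactive controls. Score each as (phospho-Ser72 Rab7A / total Rab7A) / LRRK1 signal.

Expect the two milder detergents to bring you nearer the recombinant value. The evidence is sparse and comes from overexpression in HEK293 cells, so your own check matters. Only the gap that remains is a reason to look for a repressor.

If you go ahead, use CHAPS for any pull-down activity measurements. A screen read by blotting cellular phospho-Rab7A can use Triton, since CHAPS and digitonin solubilise only about half as much Rab7A. Keep to one detergent within each readout.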